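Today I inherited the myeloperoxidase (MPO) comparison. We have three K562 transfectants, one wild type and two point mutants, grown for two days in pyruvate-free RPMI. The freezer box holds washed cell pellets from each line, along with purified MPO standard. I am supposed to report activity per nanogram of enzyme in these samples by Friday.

I will lyse the pellets and divide MPO activity by ELISA antigen as usual, using separate wells and the same purified standard for both assays.

Do I need to regrow anything first? I would if I were comparing secreted MPO, because hydrogen peroxide in the medium inactivates it unequally between lines while leaving it detectable by ELISA. That calls for catalase during culture. But these are washed pellets, so my enzyme was inside the cells, and catalase in the medium does not improve intracellular specific activity. The existing samples will do.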